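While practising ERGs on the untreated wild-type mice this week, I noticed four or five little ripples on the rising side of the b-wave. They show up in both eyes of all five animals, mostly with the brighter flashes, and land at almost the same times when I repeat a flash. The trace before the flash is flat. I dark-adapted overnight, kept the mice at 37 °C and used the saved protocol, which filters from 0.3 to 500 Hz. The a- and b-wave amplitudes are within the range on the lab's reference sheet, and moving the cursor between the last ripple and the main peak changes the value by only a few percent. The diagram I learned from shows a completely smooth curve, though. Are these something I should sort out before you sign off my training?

No, there is nothing to fix. Those ripples are oscillatory potentials, a normal part of the ERG generated by inner retinal circuits, particularly those involving amacrine cells. Four or five on the rising b-wave, clearer with bright flashes and repeatable in timing, are just what healthy mice should show.

Your 0.3 to 500 Hz filter lets them through, whereas teaching diagrams are often simplified or more heavily filtered. Keep the saved protocol, and measure the b-wave from the a-wave trough to the main peak, following the lab's cursor convention consistently.

If you'd like to show them at sign-off, filter a copy of a bright-flash trace at about 75 to 300 Hz to isolate them.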